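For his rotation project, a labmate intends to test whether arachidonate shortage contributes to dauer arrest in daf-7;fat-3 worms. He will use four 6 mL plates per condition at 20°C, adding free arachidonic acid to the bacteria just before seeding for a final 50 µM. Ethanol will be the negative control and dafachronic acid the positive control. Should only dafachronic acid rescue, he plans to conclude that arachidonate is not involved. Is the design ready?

One substitution is essential: he should use methyl arachidonate. In this strain, at this dose and by this route, the methyl ester reduces dauer formation and the free acid does not measurably rescue. As written, the experiment is set up to give him the very pattern he would misread.

His positive control offers no protection against that mistake. Rescue by dafachronic acid shows that the worms can avoid arrest, but it cannot show that a separate compound reached them. Perhaps the free acid enters the animals less readily, or perhaps it disappears from the lawn before they feed. He can choose the right reagent without settling that.

The revised procedure has six steps.

1. Pour all plates with 13 µM cholesterol. A tenfold excess gives partial rescue by itself and would muddy the comparison.
2. Dissolve methyl arachidonate in ethanol at 31.9 mg/mL to make a 100 mM stock.
3. Base the dose on the 6 mL of agar. Each plate requires 0.3 µmol, or 3 µL of stock. For four plates, mix 12 µL into their combined bacteria, divide evenly and seed straight away.
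4. Prepare four vehicle plates with 3 µL of ethanol each, and four positive control plates with 90 nM Δ7-dafachronic acid and matched solvent.
5. Place 80–100 embryos or L1 larvae on every plate and incubate at 20°C for 72 hours.
6. Count dauers and total animals, then compare the per-plate fractions between conditions.

Most vehicle animals should arrest. Fewer dauers with the ester would support a role for arachidonate or something made from it. If the ester fails while the positive control works, his next steps are to titrate it and to measure arachidonate or its products in washed worms.

He should go ahead once he has replaced the acid with the ester and removed the rule that one negative excludes the lipid.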